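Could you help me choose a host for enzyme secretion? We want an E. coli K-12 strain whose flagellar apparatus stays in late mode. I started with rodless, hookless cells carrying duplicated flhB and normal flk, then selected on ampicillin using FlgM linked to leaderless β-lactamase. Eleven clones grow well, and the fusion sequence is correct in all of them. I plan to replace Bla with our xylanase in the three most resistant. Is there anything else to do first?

Yes, find out whether those clones use the flagellum at all. Your duplication hides the usual flhB mutants, leaving rare survivors such as prl alleles of secY. These let Sec carry a leaderless protein, so neither a correct fusion nor strong resistance identifies the host you want.

Knock out fliP in all eleven and repeat the ampicillin test. Set aside any that still grow, and sequence their secY. Without Flk, this class can be about half the survivors. Your share could be higher, because Flk blocks the main flagellar alternative. The evidence is sparse and comes from Salmonella, so trust your knockouts over that estimate.

If nothing remains, delete flk and reselect from ten or more cultures, plating about a billion cells each. Repeat the fliP test, then sequence fliQ, fliP and fliR in the clones that need flagellar export. Partly faulty pores can switch without a hook, probably by delaying FliK. Removing fliK or returning flk should reverse that.

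Such pores often export less, so compare FlgE-Bla and FliK-Bla resistance with the rodless parent, and measure xylanase export before committing.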